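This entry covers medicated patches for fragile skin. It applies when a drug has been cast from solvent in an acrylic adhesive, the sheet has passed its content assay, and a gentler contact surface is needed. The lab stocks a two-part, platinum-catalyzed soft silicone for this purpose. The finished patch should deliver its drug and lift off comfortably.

Form the silicone layer on the drug sheet itself. Gel cured elsewhere and transferred can separate during removal, whereas liquid anchors as it sets.

1. Dry a uniform matrix until residual solvent is below 1%, trying one hour at 80 °C. Retained solvent can compromise curing.
2. Fix the cooled sheet face up on paper, which resists warping.
3. Blend the silicone 1:1 and degas. Use it within 30 minutes at 25 °C, before it thickens.
4. Spread 15–20 mg/cm² with a knife wider than the sheet. At 10 mg/cm², cure and attachment become unreliable.
5. Heat for 20 minutes at 80 °C to crosslink it against the acrylic.
6. Subtract uncoated from coated disc mass and divide by disc area, because knife gap alone does not establish coat weight.
7. Cover with low-density polyethylene, which releases adequately, and cut.
8. Check for residue after peeling, and measure drug content and release, because experience covers few materials.

Volatile, heat-sensitive or catalyst-poisoning drugs need separate trials. Clinical wound use requires validated sterilization and safety testing.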